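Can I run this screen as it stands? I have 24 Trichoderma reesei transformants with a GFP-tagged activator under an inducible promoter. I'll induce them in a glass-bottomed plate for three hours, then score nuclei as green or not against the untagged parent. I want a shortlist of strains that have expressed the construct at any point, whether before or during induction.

Best answer: You are reading a long-lived tag well after production begins, and such tags can linger when their carriers are gone. In this fungus, GFP can survive an activator's degradation and apparently stay nuclear. Anyone claiming that the activator is still present would need a time-matched Western blot separating fusion from free GFP.

Some of your green nuclei may well contain leftover GFP. But you're asking whether the construct was ever expressed, and leftover GFP proves that just as well as intact fusion, since it has no other source. Run the screen as planned, with identical settings for every well, and shortlist the strains clearly brighter than the parent.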